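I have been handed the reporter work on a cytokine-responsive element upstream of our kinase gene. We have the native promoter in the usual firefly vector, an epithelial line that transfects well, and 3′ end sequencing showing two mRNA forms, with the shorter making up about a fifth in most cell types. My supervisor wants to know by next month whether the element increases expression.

That scarce short form suggests a weak proximal polyadenylation site. If the element improves cleavage there, our vector's efficient SV40 site will conceal it. Precedents are few, so I'll test directly. I need the promoter with and without the element, ending in either SV40 or about 100 base pairs spanning the proximal site. I'll report the proximal pair's fold change as net output, then divide it by the SV40 pair's to estimate processing. I'll also delete the endogenous element and measure isoforms and total mRNA, with and without cytokine, because totals can miss a switch.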